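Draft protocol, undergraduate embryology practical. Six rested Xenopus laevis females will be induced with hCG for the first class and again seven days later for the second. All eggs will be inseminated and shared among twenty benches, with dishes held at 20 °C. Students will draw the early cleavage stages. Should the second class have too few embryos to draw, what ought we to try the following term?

Comments: The draft treats first and repeat collections as interchangeable, with nothing held in reserve. Where a source is reused, equal amounts need not contain equal numbers of working units, and without a surplus any difference reaches the user.

Your second class could receive full dishes with fewer dividing embryos, and the students' handling might get the blame. Re-induction after a week yields about as many eggs, but probably a lower cleavage proportion. The drop is unexplained and less securely known than the stable yield. Since you already use every egg, extra dishes alone won't help.

1. At the first class, record each female's egg count and cleavage in about 200 eggs.
2. For the second, expect the same count and about two-thirds of that cleavage proportion.
3. Provide about 1.5 times the eggs by adding three rested females, within your ethical approval, keeping the same dishes per female.
4. Fertilise all clutches separately with the same sperm, compare rested with re-induced females, and score cleavage before distributing the dishes.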